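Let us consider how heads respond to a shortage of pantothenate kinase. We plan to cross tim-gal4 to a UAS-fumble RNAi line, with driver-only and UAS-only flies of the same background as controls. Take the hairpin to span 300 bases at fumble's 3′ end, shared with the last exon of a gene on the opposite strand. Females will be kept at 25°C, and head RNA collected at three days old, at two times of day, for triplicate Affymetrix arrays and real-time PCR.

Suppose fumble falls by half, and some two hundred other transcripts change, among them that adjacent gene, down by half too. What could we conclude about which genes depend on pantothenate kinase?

Let's draw the locus, with fumble running left to right, its neighbour running right to left, and their 3′ ends overlapping. Our hairpin sits in that overlap. Dicer cuts it into small duplexes, and either strand can be loaded into Argonaute. Guides from one strand match fumble mRNA, while guides from the other match the neighbour's mRNA, because the shared stretch lies in its last exon. Being on the opposite strand gives it no protection.

How much should that worry us? A chance short match might have little effect, but here we have 300 bases of perfect complementarity, and the neighbour falls as far as fumble does. It could conceivably be responding to reduced coenzyme A synthesis, but direct silencing is much likelier. We have probably made a double knockdown. Our driver-only and UAS-only flies deal reasonably with background and insertion effects, but neither strongly expresses the hairpin, so they cannot separate the two targets. Real-time PCR would confirm the decreases without identifying their cause.

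Could halving the neighbour be too little to matter? We have no more reason to assume that for the neighbour than for fumble. Also, we are measuring whole heads, so a halving could reflect much deeper depletion within the tim-expressing cells.

We can therefore conclude only that about two hundred transcripts respond to this hairpin. We cannot assign them to pantothenate kinase, and the adjacent gene should be treated as a probable direct target. To sort them out, we should repeat with a hairpin, preferably two, against sequence unique to fumble, checking that the neighbour stays unchanged. Alternatively, we can rescue with a fumble cDNA lacking or recoded across the targeted sequence. Changes reproduced by the specific hairpins, or reversed by rescue, are the ones we can attribute to pantothenate kinase.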